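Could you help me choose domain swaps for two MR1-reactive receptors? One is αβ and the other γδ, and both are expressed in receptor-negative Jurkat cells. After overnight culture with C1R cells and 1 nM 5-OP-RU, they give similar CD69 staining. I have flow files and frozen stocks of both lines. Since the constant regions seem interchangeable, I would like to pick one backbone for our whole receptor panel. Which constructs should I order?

Before ordering, repeat the comparison with a 4-hour coculture. Your backbone choice depends on the overnight match, but CD69 accumulates towards a plateau, giving a weaker receptor time to catch up. Receptors about tenfold apart in early sensitivity can look identical by morning.

1. Confirm that the lines have comparable surface CD3 and comparable MR1 tetramer binding relative to CD3.
2. Treat C1R cells with 5-OP-RU in tenfold steps from 0.0001 to 1 nM. Mix 50,000 with 100,000 Jurkat cells per well, in triplicate.
3. Include vehicle-treated C1R cells and receptor-negative Jurkat cells. Stimulate each line separately with plate-bound anti-CD3.
4. **Stop everything at 4 hours**, including the anti-CD3 wells, because an overnight control could hide a sluggish line. An extra plate at 20 hours can show any catching up.
5. Stain for viability, CD69, CD3 and CD20. Gate on live, CD20-negative cells, and record both CD69 intensity and percentage positive.
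6. Check that anti-CD3 responses match. Otherwise, the lines may differ in general signalling capacity.
7. Divide the dose the weaker receptor needs by the dose the stronger needs for the same response. This is the sensitivity gap.

The evidence for exactly 4 hours is thin, so pilot 2, 4, 6 and 20 hours and use a time when the stronger line is above background but still rising. Your γδ receptor need not be the weaker one. If the lines still match, sample earlier or measure CD3ζ phosphorylation before treating them as equivalent.

If a gap appears, order reciprocal constructs that put each receptor's variable domains on the other's constant regions. Exclude chimeras with impaired ligand binding or anti-CD3 responses, and test the rest at the same early time. If sensitivity follows the constant regions, the backbones are not interchangeable, and you can choose the one with the sensitivity your panel needs.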